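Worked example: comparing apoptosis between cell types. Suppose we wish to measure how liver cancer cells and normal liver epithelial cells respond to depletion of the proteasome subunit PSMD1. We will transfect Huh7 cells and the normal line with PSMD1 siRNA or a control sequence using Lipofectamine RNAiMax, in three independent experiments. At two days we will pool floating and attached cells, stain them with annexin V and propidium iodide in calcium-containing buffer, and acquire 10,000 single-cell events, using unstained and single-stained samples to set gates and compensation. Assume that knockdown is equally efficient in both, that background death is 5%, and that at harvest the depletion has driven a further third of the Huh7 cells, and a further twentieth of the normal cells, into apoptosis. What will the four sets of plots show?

Both control sets will show about 95% of events in the double-negative quadrant and about 5% dead or dying. With PSMD1 siRNA, that second figure will rise to about 38% in Huh7 and about 10% in the normal line. Out of 10,000 events, this is roughly 3,800 and 1,000, against 500 in each control.

These totals come from adding the induced apoptosis, about 33 and 5 percentage points, to the background. Annexin V binds exposed phosphatidylserine in the presence of calcium, while propidium iodide enters only after the membrane fails. The additional cells will therefore fall in the annexin-only quadrant if they are early in apoptosis and the double-positive quadrant if they are late. Our assumptions do not fix that split, so we sum the two quadrants.

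Pooling floating and attached cells keeps the dying cells in the sample, and each line's control accounts for transfection and handling. Because knockdown is equally efficient, the roughly sevenfold larger increase in Huh7 reflects its greater sensitivity to PSMD1 loss.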